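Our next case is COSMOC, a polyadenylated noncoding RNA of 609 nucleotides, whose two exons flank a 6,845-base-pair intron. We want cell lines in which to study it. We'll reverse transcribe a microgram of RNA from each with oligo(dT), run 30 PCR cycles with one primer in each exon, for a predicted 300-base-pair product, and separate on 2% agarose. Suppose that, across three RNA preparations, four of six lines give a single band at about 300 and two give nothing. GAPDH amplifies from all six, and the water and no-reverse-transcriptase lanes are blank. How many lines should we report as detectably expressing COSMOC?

We should report four of the six lines. Could the primers have amplified something else? An unintended transcript would need to bind both primers and happen to give a single product of the predicted size, which is unlikely. Genomic COSMOC would give a product of about 7.1 kilobases, primer dimers would run far below 300 base pairs, and the blank no-reverse-transcriptase and water lanes argue against DNA carryover and reagent contamination. We also see the same pattern in three RNA preparations. Since GAPDH amplifies from all six lines, the two negatives contained usable cDNA, and we record COSMOC as undetected in them at 30 cycles. We can choose our working lines from the four positives.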